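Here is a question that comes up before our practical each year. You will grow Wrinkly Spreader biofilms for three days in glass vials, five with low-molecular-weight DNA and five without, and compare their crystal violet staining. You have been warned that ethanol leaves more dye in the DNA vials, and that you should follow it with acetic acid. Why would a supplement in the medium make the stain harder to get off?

The effect is clear: with this DNA, these biofilms keep more dye on the glass, while their ethanol readings stay close to controls. The reason is unsettled. A denser ring of cells may take up more dye and release it slowly, or DNA lodged in the ring may bind the dye itself. You would need an independent count to claim more cells. The second elution is useful under either explanation. So after the ethanol, give all ten vials 5 mL of 10% v/v acetic acid for an hour, read at 570 nm, and compare the groups in each solvent separately.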